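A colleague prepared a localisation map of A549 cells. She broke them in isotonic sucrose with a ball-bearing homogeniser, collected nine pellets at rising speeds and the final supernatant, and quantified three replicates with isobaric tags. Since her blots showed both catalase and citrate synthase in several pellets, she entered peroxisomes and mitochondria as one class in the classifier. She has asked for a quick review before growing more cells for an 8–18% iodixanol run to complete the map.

The classes were merged too early. Organelles can share several pellets and still have distinct profiles, provided that their proportions differ reproducibly. After gentle lysis, this pair can separate clearly across finely stepped spins, probably because a particle twice as wide sediments about four times as fast.

She should restore both labels, normalise each profile to sum to one, and inspect several principal components. Using all fractions, she should then divide the mean Euclidean distance between the marker sets by the mean distance within each. Merging is warranted if those ratios lie near one. Peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion are more likely to fail this test, and endosomes may also shadow peroxisomes. She can then reclassify and check cross-validated F1 scores.

The gradient should wait. It takes roughly four times the cells and may bring this pair closer together. Denser iodixanol after pelleting does work for mouse liver, where peroxisomes band below mitochondria. With results mixed across laboratories and little evidence across cell lines, her own markers must decide.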